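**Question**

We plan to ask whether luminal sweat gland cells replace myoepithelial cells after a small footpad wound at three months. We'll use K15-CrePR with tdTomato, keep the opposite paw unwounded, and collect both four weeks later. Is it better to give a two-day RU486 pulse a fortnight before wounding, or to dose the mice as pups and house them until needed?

**Best answer**

Your two schedules assume that one marker picks the same cells at different stages. Specificity holds only where it has been examined, and elsewhere other targets may contribute signal. For example, QUMA-1 is an RNA-selective dye in human cells, but stains plenty of DNA in fixed malaria parasites.

Your unwanted signal would come from myoepithelial cells labelled at the outset. If they multiplied after wounding, you could report a change of fate that never occurred.

Dose the pups. K15 activity seems to broaden as the gland matures, and even a two-day adult pulse can mark both layers. Give RU486 daily on postnatal days 5–9 and none afterwards. This hasn't held uniformly across labs, so check paws at day 22 with luminal K8 and myoepithelial p63, expecting almost no labelled myoepithelium. An adult-induced pilot with the same reporter should show both layers labelled. After wounding, infer conversion only if myoepithelial labelling exceeds what baseline contamination and leak in vehicle controls could explain.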